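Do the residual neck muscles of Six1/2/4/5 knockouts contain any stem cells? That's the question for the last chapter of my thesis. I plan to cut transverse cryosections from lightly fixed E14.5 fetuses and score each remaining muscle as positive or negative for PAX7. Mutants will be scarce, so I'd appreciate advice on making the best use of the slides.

Reserve adjacent sections for a comparison of cold acetone, citrate and the two combined. In this genotype, citrate can give you a negative muscle that contains PAX7+ cells, however good the littermate looks. The case for acetone revealing them is thin, but trying it adds just 20 minutes.

1. Handle mutants and littermates the same way, down to removing the neck skin. Fix in 4% paraformaldehyde for 15 minutes at room temperature and cut at 10–12 µm.
2. Immerse one set in −20°C acetone for 10 minutes and air-dry for another 10. Heat a second in pH 6 citrate at 95°C for 15 minutes, allowing 20 to cool. Give a third both treatments.
3. Block with 0.5% Triton and 5% horse serum, then stain, keeping a no-primary section for each condition.

Switch both genotypes to an acetone treatment if it brings out nuclei missing from the citrate-only and no-primary sections. Stay with citrate if it matches them.

For muscles that remain blank, Pax7 RNA won't settle matters, since it may fall with the protein, and lineage reporters also mark differentiated descendants. Score those muscles as unresolved until an independent progenitor marker backs the result.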